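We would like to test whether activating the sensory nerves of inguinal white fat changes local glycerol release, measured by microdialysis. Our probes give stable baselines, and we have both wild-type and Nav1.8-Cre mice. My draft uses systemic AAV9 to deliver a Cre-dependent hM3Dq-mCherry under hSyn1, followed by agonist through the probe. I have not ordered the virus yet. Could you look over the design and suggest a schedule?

Keep Cre as your source of specificity, but put the receptor under EF1α. Cre can unlock a construct, yet it cannot make a poorly active promoter work. After systemic AAV9, hSyn1 may give almost no expression in the CGRP and tyrosine hydroxylase (TH) axons of this pad, although synapsin itself is present in most of its nerves. Staining for the tag is unlikely to help, just as anti-GFP fails to recover the reporter. An unchanged glycerol trace could then simply mean that the fibres never had the receptor. EF1α works in both classes and is less active in surrounding cells than CAG.

First, confirm that it works in your hands, since the supporting observations are few and results elsewhere are mixed. Give wild-type mice 1e12 vector genomes (vg) of AAV9-EF1α-GFP retro-orbitally, include saline controls, and examine the pads at four weeks.

Second, pilot the Cre-dependent EF1α receptor construct in your driver line. I would package it in PHP.S, which labels dorsal root ganglia better, and inject about 3e11 vg into the depot to limit spread. Treat Cre-negative littermates identically.

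Third, stain whole pads for the tag, CGRP and TH. Working on segments away from labelled cells, determine how much of each class is tagged within bundles, beside vessels and between adipocytes. Some sensory neurons make TH, so tagged TH fibres do not by themselves indicate sympathetic leak. If CGRP fibres remain blank, revisit the promoter or capsid before any dialysis.

Fourth, inspect the adipocytes in both genotypes, because stray receptor there could alter glycerol directly.

Finally, run the microdialysis with agonist and vehicle in both genotypes, and verify expression in each pad afterwards. Budget conservatively for about 30% coverage of the targeted axonal area, and do not assume it is equal between sexes. With such partial access, a null response will not exclude a sensory role.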